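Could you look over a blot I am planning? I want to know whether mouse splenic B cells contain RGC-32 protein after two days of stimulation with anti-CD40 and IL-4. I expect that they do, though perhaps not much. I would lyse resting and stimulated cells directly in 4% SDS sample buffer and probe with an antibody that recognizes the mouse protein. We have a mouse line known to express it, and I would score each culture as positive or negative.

Freeze spare pellets, because an empty lane will need a second look. In human EBV-positive B cell lines, plain SDS buffer can miss RGC-32 that appears once 300 mM NaCl is included. That benefit isn't established for mouse cells, but it is cheap to test if your expected band is missing.

Take two equal pellets from each culture and two from your expressing line. Lyse one of each pair in your usual buffer and the other in the same buffer containing 300 mM NaCl, keeping all other handling identical. Run equal cell equivalents on one blot with a loading control, and compare unsaturated exposures. Even loading won't prove that you recovered all the RGC-32. Check any new band by knockdown, since a faint one could be a cross-reacting protein.

If the expressing line is blank too, fix the blot before scoring anything. If it works and your cells are blank in both buffers, keep your usual buffer, report RGC-32 as undetectable under those conditions, and look into its synthesis and degradation. If salt reproducibly brings out a specific band, use it for all the resting and stimulated samples.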